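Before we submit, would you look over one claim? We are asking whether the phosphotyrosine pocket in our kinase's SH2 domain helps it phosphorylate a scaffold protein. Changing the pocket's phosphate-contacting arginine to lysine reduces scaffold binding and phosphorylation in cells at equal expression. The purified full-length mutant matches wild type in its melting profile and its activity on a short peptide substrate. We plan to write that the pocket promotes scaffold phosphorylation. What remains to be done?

Go ahead with that reading. A point mutant can exaggerate a domain's importance when the altered domain misfolds or hampers the rest of the enzyme, which is why testing a whole domain's necessity starts with a deletion that spares the linker. Your mutant, however, has normal stability and catalytic activity, and a validated contact substitution is the right tool for a question about one pocket.

Quantify binding and phosphorylation across replicates against wild type and your background controls, show the purified-protein data beside them, and keep the claim about the pocket.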